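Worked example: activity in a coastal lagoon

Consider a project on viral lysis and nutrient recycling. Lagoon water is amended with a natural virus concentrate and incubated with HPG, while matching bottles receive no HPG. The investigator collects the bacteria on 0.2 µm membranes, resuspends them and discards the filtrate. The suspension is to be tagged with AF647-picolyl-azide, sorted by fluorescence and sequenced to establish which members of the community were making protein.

The labeling time depends on the particle to be detected. Free virions contain so little protein that they lie near a cytometer's noise floor. When they are the target, a six-hour click under argon with 0.1 µM dye is a sensible starting point.

Here the sorted particles are bacterial cells. An active cell holds far more HPG than a virion does, and the ordinary 30-minute reaction is usually sufficient. Extending it would take most of a day to solve a problem this sample does not present.

Wash the cells and add fresh copper, THPTA, aminoguanidine, ascorbate and dye according to the standard cell protocol. Incubate for 30 minutes in the dark at room temperature, wash again and apply a DNA counterstain. Process the bottles lacking HPG in the same way, and use them to place the AF647 threshold and recognize chlorophyll-containing cells. Then sort the DNA-positive cells above that threshold, confirm a few under the microscope and sequence them alongside the total community.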